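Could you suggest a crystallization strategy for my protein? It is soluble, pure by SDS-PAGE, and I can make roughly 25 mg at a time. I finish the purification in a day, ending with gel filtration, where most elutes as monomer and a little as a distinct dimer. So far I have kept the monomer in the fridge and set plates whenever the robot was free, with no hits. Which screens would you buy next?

Keep your current screens and change what goes into them. You have not tested the dimer, and your stored monomer may have become a mixture.

1. Split the next preparation before gel filtration. Separate and screen 15 mg that day. Refrigerate 10 mg at several mg/mL, since a few days can turn a slight dimer peak into the dominant one.
2. Inject equal samples of that portion daily for three days or more. Divide the dimer area by the sum of both areas. One overnight reading can miss most of the rise.
3. Fractionate when the value stops climbing. Abandon the wait if it never moves, aggregate builds up or recovery falls.
4. Have the robot booked. Pool each peak without the valley, concentrate to the same mg/mL and set matching plates immediately. Snap-freeze the remainder.
5. Recheck samples of both pools on days one and three. If each regenerates the other, resist merging them and always use freshly separated or promptly frozen protein.

Crystals may come from just one form, and only soon after elution. That rests on little evidence, so give both an equal chance.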